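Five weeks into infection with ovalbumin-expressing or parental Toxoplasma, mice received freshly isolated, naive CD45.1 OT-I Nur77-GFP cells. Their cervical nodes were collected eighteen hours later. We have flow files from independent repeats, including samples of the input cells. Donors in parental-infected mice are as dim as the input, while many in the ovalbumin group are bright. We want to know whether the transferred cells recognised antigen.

The right readout follows from where the GFP came from. TCR signalling induces the reporter within hours, and the protein fades after signalling stops. Brightness at harvest therefore reflects starting GFP, antigen-driven induction and any other induction, less what has been lost.

When cells are expanded in culture and then spend a week in a chronically infected host, that total can be the same with and without antigen. Culture carryover, antigen-independent induction and decay are all possible explanations. In that design, division-dye dilution relative to the parental infection should decide.

Here, naive cells spent eighteen hours in the host. There was no culture stimulation to carry over and little time for a signal to fade. The dim parental controls also show that infection alone is not raising GFP. The reporter can be read in the usual way.

1. Gate live, single CD8 cells and select the CD45.1 donors.
2. Set a GFP-high threshold above the input cells' distribution, since naive reporter cells have some basal fluorescence. Apply the same threshold to both groups within each experiment.
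3. For each mouse, calculate G = 100 × GFP-high donors / all donors. Record median GFP as well.
4. Subtract mean G in parental-infected mice from mean G in the ovalbumin group. Contributions shared by both infections cancel, leaving the effect of antigen.
5. Estimate that difference and its confidence interval, with the mouse as the unit and experiment as a block.
6. If the difference is reproducibly positive, report recent antigen-dependent TCR signalling in donors recovered from the cervical nodes.

There is no need to repeat the work with a proliferation readout. Naive T cells generally have not completed their first division at eighteen hours, so a dye would remain bright even in cells that had responded.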